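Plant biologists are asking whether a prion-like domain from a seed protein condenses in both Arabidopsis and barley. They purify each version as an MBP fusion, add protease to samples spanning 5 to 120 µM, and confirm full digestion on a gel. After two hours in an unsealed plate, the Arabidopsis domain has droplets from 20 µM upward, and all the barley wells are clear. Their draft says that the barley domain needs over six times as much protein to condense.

**1. What do the barley images establish?**

They show only that no droplets had appeared by two hours. A prion-like domain with weak interactions can take 10–12 hours after losing its tag to produce visible droplets. The barley threshold could lie inside the range already tested, so both the sixfold claim and any lower limit must go.

**2. How should the species be compared?**

Set up fresh samples, because an open plate loses water and concentrates the protein. Concentrate the barley fusion before cleavage so that its series reaches 300 µM if possible. Add protease, seal straight away, and incubate both species at one steady temperature for 12 hours or more. Score them at the same time, reporting each apparent threshold as the interval between the highest clear and lowest droplet-containing concentrations, with the time, temperature and buffer.

**3. Is 12 hours certain to be enough?**

No. That guideline rests on limited evidence and may not suit these seed proteins. Look again at 24 hours, and keep waiting if droplets are still spreading to lower concentrations. Check that late objects are round droplets rather than fibrils or aggregates.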